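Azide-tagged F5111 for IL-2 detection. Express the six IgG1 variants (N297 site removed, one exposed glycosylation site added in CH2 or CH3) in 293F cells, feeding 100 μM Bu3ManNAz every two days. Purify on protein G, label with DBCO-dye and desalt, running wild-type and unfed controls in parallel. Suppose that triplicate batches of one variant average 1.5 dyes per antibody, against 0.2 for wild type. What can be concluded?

The wild-type control still has a glycan at N297, but that glycan lies between the two CH2 domains and is poorly sialylated. Bu3ManNAz supplies the azide mainly as azido sialic acid, so a low value of 0.2 is expected. An exposed glycan is more accessible both to sialyltransferases and to the DBCO-dye, which explains the higher labelling of the variant. The unfed control shows how much signal comes from dye sticking or carrying through the desalting step, and should be near zero.

Could moving the glycan weaken IL-2 binding? The binding sites lie at the tips of the Fab arms, several nanometres from the Fc and beyond a flexible hinge, and their sequences are unchanged. The Fab domains fold independently, and one or two small dyes on the Fc are very unlikely to obstruct them. Recovery on protein G also argues against gross Fc misfolding. Losing the N297 glycan can reduce Fc receptor binding and CH2 stability, but neither should matter for ordinary IL-2 detection.

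With the unfed background low, the conclusion is that this variant provides a working click-labelling site, carrying about 7.5 times as much dye as wild type, or 1.3 more dyes per antibody. That averages 0.75 dye per heavy chain, although it does not establish 75% site occupancy, because one glycan can carry several azides. The variant is a good choice to take forward as the IL-2 detection reagent.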